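PDMS microchannels coated with the MPC polymer Lipidure-CM5206 from pure ethanol still adsorb albumin from culture medium, as untreated channels do, with at least one coating procedure. The same polymer applied from an ethanol/chloroform mixture leaves less albumin on the walls than either. Ethanol is the convenient solvent, but assuming that it has given you a blocked surface risks unnoticed protein loss to the walls.

**How should I coat my channels?**

Use 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) absolute ethanol/chloroform. Chloroform swells PDMS and is toxic, so work in a fume hood and try a brief contact time on a spare device, watching for distortion or delamination. Dry thoroughly before adding cells. Overnight venting followed by vacuum is an unvalidated starting point. Autoclaving the dry, coated device for 20 min at 120 °C is a workable way to prepare it for cell culture.

**Why does the solvent matter?**

One unproven possibility is that swelling lets polymer chains enter the PDMS and become trapped as it shrinks. The mixture could instead leave a more continuous film, or alter the PDMS itself. The recipe is the same in each case.

**Can I reuse a coated device?**

After methanol or paraformaldehyde fixation, a workable routine is to wash with ethanol and heat-sterilise. Albumin adsorption on the ethanol/chloroform coating stays low through several such cycles. That does not establish that a reused device is free of fixative, so watch cell health.

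**Will it protect my protein throughout the device?**

The benefit holds for albumin at 0.23 mg/mL over a few hours of flow. It does not extend to surfaces without the polymer: a collagen-coated glass floor still adsorbs the signalling protein Wnt3a. Protection of growth factors at concentrations thousands of times lower is unproven, so measure outlet recovery at your working concentration before relying on a dose. With other polymer grades, other materials or freshly plasma-oxidised PDMS, confirm blocking whichever solvent you use.

**What if I want to keep coating from ethanol?**

Use ethanol/chloroform by default. To justify an exception, coat one channel from each solvent and leave a third untreated. Dry them, then clean and sterilise as you would in use. Perfuse 0.23 mg/mL fluorescent albumin (FITC-BSA) in medium for 3 h, rinse with water and image at identical settings. If the ethanol-coated channel is as dim as the ethanol/chloroform one, and clearly dimmer than the untreated one, keep ethanol. If it is brighter than the ethanol/chloroform one, coat from ethanol/chloroform.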